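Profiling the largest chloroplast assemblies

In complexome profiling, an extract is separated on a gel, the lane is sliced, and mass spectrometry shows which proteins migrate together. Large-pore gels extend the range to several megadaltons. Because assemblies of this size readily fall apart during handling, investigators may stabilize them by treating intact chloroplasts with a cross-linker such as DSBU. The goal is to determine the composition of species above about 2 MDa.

Convention calls for a mild detergent, yet chloroplasts become poorly soluble in digitonin once cross-linked. Even dodecyl maltoside yields chiefly species under 2 MDa. Since covalent bonds now maintain the assemblies, the detergent should be chosen for extraction power, and 1% SDS is preferred.

A suspension containing 0.3 µg chlorophyll per µL receives 1 mM DSBU (10% DMSO) for two hours at room temperature. It is diluted twofold with 2% SDS in 50 mM imidazole (pH 7.0), 50 mM NaCl, 2 mM aminocaproic acid and 1 mM EDTA, held for 20 minutes, and clarified for two minutes at 20,000 × g. Each lane takes extract representing 20 µg chlorophyll. Coomassie is omitted, and the cathode buffer contains 0.1% SDS. Voltage increases to 100 V during 45 minutes and to 460 V during the following 18 hours.

The resulting masses are apparent, and native structure is not assured. Evidence is confined to Arabidopsis chloroplasts, so other materials require their own detergent comparison. Digitonin remains appropriate when cross-linking comes after solubilization or is not used.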